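A zero on the rotating rod looks like paralysis, but a rat with a spinal injury may simply refuse to hold on. The score requires willingness as well as ability, so averaging in refusals understates recovery.

Similarly, a compound can kill cells in kidney chips without raising the injury marker KIM-1. The marker must be both made and shed, and some compounds possibly hinder shedding. Both measurements demand something beyond their target, so their negatives are ambiguous.

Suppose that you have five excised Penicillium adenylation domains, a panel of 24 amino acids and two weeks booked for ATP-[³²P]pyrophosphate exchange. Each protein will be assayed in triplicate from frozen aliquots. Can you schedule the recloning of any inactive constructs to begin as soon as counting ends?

Exchange also demands something extra, namely that adenylation reverse. Like the unwilling rat, a capable domain can score zero, here probably through effective irreversibility. Replicates would repeat that zero, and you would replace good protein. Schedule these steps before recloning.

1. Reserve enough protein to rescreen silent domains against the entire panel by hydroxylamine trapping, which requires only forward activity.
2. Allow 16 hours at 30 °C, with 10 µM enzyme and 150 mM hydroxylamine. Develop with acidic ferric chloride and read at 540 nm against no-enzyme blanks.
3. Book intact mass measurements to confirm carrier loading. Use about two equivalents of amino acid and ATP, because multiple attachments can hide the single-residue shift.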